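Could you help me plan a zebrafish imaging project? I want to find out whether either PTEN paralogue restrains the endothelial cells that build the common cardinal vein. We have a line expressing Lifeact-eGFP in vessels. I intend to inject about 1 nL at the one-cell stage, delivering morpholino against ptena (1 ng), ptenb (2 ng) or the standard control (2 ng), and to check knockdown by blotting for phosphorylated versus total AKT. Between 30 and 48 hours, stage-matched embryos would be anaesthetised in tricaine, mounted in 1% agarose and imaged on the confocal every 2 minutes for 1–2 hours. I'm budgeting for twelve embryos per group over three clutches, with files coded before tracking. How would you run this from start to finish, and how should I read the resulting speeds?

Split each clutch among the three morpholinos, calibrate the drop size in oil, and raise the embryos at 28.5°C. Blot pooled, deyolked siblings from each clutch. A raised ratio of phosphorylated to total AKT supports functional knockdown, although it reports on the whole embryo.

Choose a narrow stage window, because the vein changes considerably between 30 and 48 hours. Mount embryos in low-melting agarose with the sheet facing the objective, keep temperature and tricaine constant, and interleave the groups. Collect stacks every 2 minutes, correct for drift, and track about five to ten leading-edge cells per embryo in the coded files. Calculate speed, directness and advance of the front. Average within each embryo, then compare each knockdown with the control, treating clutch as a block.

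Could the ptenb morpholino change speed through off-target effects? The usual ones are p53-mediated cell death, developmental delay, oedema and poor circulation, which would tend to slow the sheet, whereas losing a restraint should speed it up. Your 2 ng dose is modest, and stage matching deals with simple delay. To mislead you, the morpholino would have to accelerate these cells by an unrelated route, which is much less likely in normally formed embryos with good circulation. Note morphology and heartbeat as you mount them. Rescue or a mutant would be the usual confirmation of a positive result, but you can run this comparison as planned.

Read faster migration with raised phospho-AKT as evidence that the targeted paralogue normally restrains these cells, directly or through surrounding tissue. Unchanged speed with raised phospho-AKT means no detectable effect at that degree of knockdown, while no change in either is uninformative. Slowing gives no support for restraint. If only ptenb morphants move faster, and both knockdowns raise phospho-AKT, Ptenb is the likely main brake.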